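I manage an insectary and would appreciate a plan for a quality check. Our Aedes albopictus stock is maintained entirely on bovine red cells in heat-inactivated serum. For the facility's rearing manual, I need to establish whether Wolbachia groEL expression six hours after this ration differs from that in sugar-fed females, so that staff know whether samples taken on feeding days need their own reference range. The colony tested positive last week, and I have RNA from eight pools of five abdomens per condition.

Your two groups are the ones you need. Heated serum becomes a problem when it stands in for natural blood, because heating can alter host expression and hide a Wolbachia response. A claim of that kind requires a matched unheated meal. Your question concerns the ration itself, and your staff will only sample mosquitoes reared on it, so go ahead with the samples you have.

Treat the RNA with DNase and run RT-qPCR for groEL and a host reference such as RP49, including controls without reverse transcriptase. Confirm that the reference holds steady between conditions. For each pool, calculate ΔCt as groEL Ct minus reference Ct, and express abundance as 2^−ΔCt.

Decide beforehand how large a shift would matter for your checks. Then compare ΔCt values between conditions, treating pools as replicates, and calculate a confidence interval. An interval wholly inside your tolerance supports a shared range, provided the spreads are similar. Otherwise, keep the ranges separate for now. Name the ration and the six-hour sampling time in the manual.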